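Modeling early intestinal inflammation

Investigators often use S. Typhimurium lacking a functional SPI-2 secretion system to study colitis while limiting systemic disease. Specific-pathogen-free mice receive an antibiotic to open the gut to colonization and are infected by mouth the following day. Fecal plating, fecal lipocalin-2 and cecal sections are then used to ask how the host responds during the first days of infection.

The choice of antibiotic can decide whether there is any early response to study. Streptomycin seems adequate because SPI-1, which drives early colitis, remains intact. Nevertheless, it can leave mice heavily colonized and scarcely inflamed at 24 hours, with only modest inflammation days later. Ampicillin is more reliable and can yield around a hundred times more lipocalin-2 on day one. The drugs deplete the microbiota to a similar extent but spare different communities. The precise trigger for the stronger response is unknown.

First, establish that the strain is already resistant to ampicillin, for instance through a bla-marked plasmid. Drug remaining in the gut could otherwise suppress the inoculum.

Second, give each mouse a single oral gavage of 20 mg ampicillin sodium salt in 50 µL sterile water. Treat all compared groups alike, since results from different pretreatments are not directly comparable. Use littermates when comparing genotypes, so that colony microbiota is not mistaken for a genetic effect.

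Third, sample feces just before infection. Lipocalin-2 should be low or undetectable.

Fourth, infect orally with 5 × 10^7 CFU, 24 hours after the antibiotic.

Fifth, assess colonization and inflammation separately one day later. Expect about 10^9 CFU/g feces and lipocalin-2 well above the 200 ng/g threshold, and confirm colitis by cecal histology. When counts are high but inflammation is low, question the pretreatment before proposing a host or bacterial phenotype.

This guidance rests on limited work at one institution, so run these steps as a local pilot at the intended endpoint. Use the exact strain planned for the experiment, as reporter plasmids can affect virulence. With wild-type Salmonella, the advantage is already narrowing by 24 hours, and streptomycin may suffice for later sampling. Strains lacking both secretion systems cause little inflammation with either drug.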